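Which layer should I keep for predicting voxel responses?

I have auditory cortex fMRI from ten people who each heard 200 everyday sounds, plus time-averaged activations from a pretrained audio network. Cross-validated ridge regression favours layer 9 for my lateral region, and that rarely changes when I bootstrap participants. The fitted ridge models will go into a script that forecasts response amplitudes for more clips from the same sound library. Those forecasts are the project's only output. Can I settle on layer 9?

Yes, provided it predicts well on sounds that played no part in choosing it.

A stable bootstrap can mislead when the winning layer is presented as the processing stage that a region corresponds to. Regression reweights units and can ignore features the brain lacks, whereas representational similarity analysis counts those features against a layer. Each can reliably pick a different winner, so a claim about correspondence needs both.

Your only output, however, is a set of ridge forecasts. Held-out ridge accuracy measures exactly what you need, and another metric's preference for another layer would give you no reason to switch. Ordinary model selection is enough.

1. Split the sounds into outer folds, keeping repeats of a clip and excerpts of one recording together.
2. Within each outer training set, use inner cross-validation to choose the layer and ridge penalties. Standardise activations using training sounds alone.
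3. Refit on that training set and predict the outer test sounds. Because amplitudes matter to you, examine squared error as well as correlation.
4. Put a standard baseline, such as a spectrotemporal filterbank, through the same folds. Bootstrap the difference in accuracy over participants to see whether the network improves on it.
5. If it does, run the same selection on all 200 sounds and fit your final models. Should layer 9 be practically tied with a neighbour, either will serve.

Report the outer-fold accuracy, since the score used to pick a winner is optimistic. That estimate applies to these listeners and to sounds like those in your library. In the script's documentation, describe your choice as the layer that gave the best cross-validated ridge predictions.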